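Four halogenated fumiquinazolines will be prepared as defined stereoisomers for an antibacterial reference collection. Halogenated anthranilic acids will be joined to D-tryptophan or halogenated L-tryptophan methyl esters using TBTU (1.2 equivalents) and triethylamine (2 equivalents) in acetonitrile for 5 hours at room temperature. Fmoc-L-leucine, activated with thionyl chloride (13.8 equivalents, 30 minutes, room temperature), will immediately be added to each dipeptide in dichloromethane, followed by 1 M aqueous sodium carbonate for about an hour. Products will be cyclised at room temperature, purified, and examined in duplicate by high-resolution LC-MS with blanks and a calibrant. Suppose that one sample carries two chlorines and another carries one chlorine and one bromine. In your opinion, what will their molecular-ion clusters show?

Mass spectrometry separates ions by mass-to-charge ratio, so a molecular-ion cluster reflects elemental composition. Chlorine-35 and chlorine-37 occur at about 3:1, and bromine-79 and bromine-81 at about 1:1. Multiplying these distributions gives the pattern for each halogen pair.

Acid chloride activation and base treatment could epimerise a stereocentre, but epimers have identical formulae and isotope patterns. Any inversion might produce an additional chromatographic peak, yet it would leave the clusters unchanged. Stereochemical assignment for the collection is a separate matter for NMR and chiral chromatography.

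Both samples should therefore show three main peaks, normally as protonated molecules in positive electrospray, spaced by about 1.997 to 1.998 m/z units. The dichloro compound will give M, M+2 and M+4 at approximately 9:6:1, with the lightest peak tallest. The bromochloro compound will give approximately 3:4:1, with the middle peak tallest. Smaller carbon-13 peaks will lie between them. If the skeletons are otherwise identical, the bromochloro cluster will begin about 43.95 units higher.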